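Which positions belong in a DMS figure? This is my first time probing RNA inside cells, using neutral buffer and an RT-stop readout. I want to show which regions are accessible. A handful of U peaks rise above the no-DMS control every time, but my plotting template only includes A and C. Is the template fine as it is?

Add the U peaks in their own color, because you may be throwing away pseudouridine sites. That modified base seems to respond to DMS more than plain U does, though experience is mixed and you should confirm it yourself.

Take RNA from unprobed cells, denature it, and label it with CMCT. Four hours in pH 10.4 carbonate at 37 °C clears the label from normal G and U. RT stops that remain, and are missing when CMCT is omitted, point to pseudouridine. If you cannot run this, caption the peaks as possible pseudouridines, with local environment as the alternative.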